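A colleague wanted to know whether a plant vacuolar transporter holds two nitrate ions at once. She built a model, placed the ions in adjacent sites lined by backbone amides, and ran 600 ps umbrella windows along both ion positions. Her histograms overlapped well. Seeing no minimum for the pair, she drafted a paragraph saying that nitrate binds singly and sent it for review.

The conclusion is premature. When a residue's amide binds nitrate, its side chain can reshape the site while pointing away from it. Rare flips leave short windows with unequilibrated rotamer mixtures, which can erase a minimum despite good overlap.

She should plot the lining residues' torsions in every window and flag those that switch rarely or follow occupancy. She should then rebuild the map once per rotamer, restraining that torsion identically throughout. Finally, she should compute its free-energy profile with zero, one and two nitrates held in place, to learn which rotamer each loading prefers.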